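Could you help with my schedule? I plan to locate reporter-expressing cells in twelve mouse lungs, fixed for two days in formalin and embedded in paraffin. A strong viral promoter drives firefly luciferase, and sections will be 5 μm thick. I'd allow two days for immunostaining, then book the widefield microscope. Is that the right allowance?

Whenever time goes into making a processed reporter visible, I ask whether it's visible already. Strong signals can outlive the cells that hold them, as viability dyes do in formaldehyde-fixed tuberculosis bacteria. Plentiful TagGFP2 or mScarlet can even show in dewaxed lung, cutting the job to an hour, though that varies between labs and needs confirming locally.

That shortcut needs a protein that fluoresces to begin with. Luciferase makes light by a reaction that consumes luciferin and ATP, so it has no such fluorescence to preserve, however much your cells make. Antibodies are the right way to find it. Keep both days, stain with your usual controls, and book the microscope for afterwards.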